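About two dozen leftover amino acids can spoil the validation of a fluorescent reporter. If the reporter retains that scrap of the protein it is meant to track, an antibody against the protein may bind the reporter too. Stain and fluorescence then coincide, whether or not the right cells are glowing.

The general problem is a confirmation that cannot disagree with the thing it confirms. Facility users should look for it in requests like this one.

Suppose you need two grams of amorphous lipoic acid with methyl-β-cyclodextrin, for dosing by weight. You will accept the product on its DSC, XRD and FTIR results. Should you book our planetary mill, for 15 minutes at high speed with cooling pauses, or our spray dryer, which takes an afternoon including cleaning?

Just as stain and fluorescence both follow the reporter, DSC and XRD both follow the loss of crystals, and FTIR adds only that the chemical surroundings have changed. Degradation could satisfy all three, so a depleted powder would be accepted and every dose would fall short.

We suggest the dryer. With hydroxypropyl-β-cyclodextrin, even brief, cooled milling can lose about 40% of lipoic acid while giving convincing traces, probably because impacts generate local heat and shear. Spray-drying that pair causes little loss. Your carrier and our mill differ, so treat this as grounds for suspicion and verify the product.

Start with 1 g of total solids per 50 mL of water at 40 °C, dissolving the cyclodextrin first. Use a 120 °C inlet and aim for an outlet near 54 °C. Then assay several portions by HPLC against a simple blend, and calculate doses from the measured loading.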